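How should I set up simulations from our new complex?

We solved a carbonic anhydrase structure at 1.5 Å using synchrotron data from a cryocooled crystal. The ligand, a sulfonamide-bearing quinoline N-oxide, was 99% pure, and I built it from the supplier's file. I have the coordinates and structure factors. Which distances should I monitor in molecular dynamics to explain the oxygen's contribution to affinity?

Diffraction data describe the molecule present during irradiation, which may differ from the one purchased. Limited evidence suggests that X-rays can shift a quinoline N-oxide's oxygen onto a ring carbon. Before choosing distances, remove the ligand and surrounding waters and calculate a simulated-annealing omit map. Orient the ring using the sulfonamide, then find where the oxygen attaches. If it is on nitrogen, proceed. If it is on C2, rebuild and deposit the 2-quinolone, whose oxygen contacts cannot explain your original compound's affinity. If its position is unclear, keep the N-oxide and report that limitation.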